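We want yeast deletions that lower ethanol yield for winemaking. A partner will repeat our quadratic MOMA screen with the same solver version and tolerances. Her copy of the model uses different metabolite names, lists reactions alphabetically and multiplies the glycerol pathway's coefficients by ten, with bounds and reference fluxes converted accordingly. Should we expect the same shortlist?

Solver differences are the customary suspect, but you have matched the version and tolerances. What remains is a score that pools many terms, a few of which have changed units. Changing a term's units changes its influence on the best compromise, even though nothing physical has moved.

Her glycerol fluxes will be a tenth of yours, so after squaring, the same chemical adjustment costs her a hundredth as much. Her solver has more incentive to use that pathway to absorb a deletion. Yields, rankings and even viability may differ, and you could discard a useful strain over notation.

Both forms of MOMA depend on reaction scaling, and sharing one file would only give you the same arbitrary weights. Instead, both of you should minimize the summed absolute changes in metabolite turnover. After splitting reversible reactions, calculate each turnover as coefficient times flux, summed over the producing reactions. Since you need a particular flux, ethanol export, then hold that optimum and break ties by minimizing summed relative flux changes, omitting reactions whose reference is zero. Compare optimal distances between the two copies, which should now agree.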